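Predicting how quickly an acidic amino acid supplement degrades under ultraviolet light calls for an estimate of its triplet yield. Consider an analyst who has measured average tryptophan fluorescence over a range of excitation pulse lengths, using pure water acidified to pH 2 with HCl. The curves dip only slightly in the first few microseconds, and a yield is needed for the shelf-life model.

Most people would fit the shallow dip and infer a low yield. However, unbuffered acid produces an opposing fluorescence rise over 0.5–10 µs, apparently from slow, light-induced protonation changes. Repeat the measurement at the same pH with 40 mM HEPES, which evidently speeds proton exchange even outside its buffering range. Confirm that the curve shape settles as the concentration approaches 40 mM. Below saturation, the yield is then the fitted triplet amplitude times its relaxation rate, divided by the excitation rate. Triplets much briefer than the shortest pulse remain unresolved.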